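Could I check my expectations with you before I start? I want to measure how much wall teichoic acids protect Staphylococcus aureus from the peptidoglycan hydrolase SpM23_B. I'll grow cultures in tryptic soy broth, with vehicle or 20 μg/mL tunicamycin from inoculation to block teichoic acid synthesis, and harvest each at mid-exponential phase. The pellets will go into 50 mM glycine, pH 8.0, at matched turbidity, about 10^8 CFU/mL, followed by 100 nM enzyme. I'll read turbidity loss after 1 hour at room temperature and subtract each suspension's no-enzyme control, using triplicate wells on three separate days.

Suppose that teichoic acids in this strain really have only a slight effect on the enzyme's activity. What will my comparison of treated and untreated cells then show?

Your final number depends on the wall the cells build, how it survives in buffer, and how much turbidity remains for the enzyme to remove.

During growth, tunicamycin blocks TarO at well below 1 µg/mL. At 20 µg/mL you are approaching growth-inhibitory concentrations, where it also inhibits MraY and restricts peptidoglycan precursor supply. Teichoic acid loss itself also disturbs septation and PBP4-dependent cross-linking. Pelleting leaves most of the drug behind, but the altered wall comes with the cells. SpM23_B cuts cross-bridges, so a less cross-linked wall should need fewer cuts to burst. Against a slight direct effect of teichoic acids, even moderate weakening could dominate, and matching turbidity cannot correct it.

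In the glycine buffer, the cells' own autolysins also act, and teichoic acid depletion loosens their control. Your no-enzyme wells capture spontaneous lysis, but not cooperation between autolysins and SpM23_B on the same wall.

At the reading, both suspensions may have approached the debris floor, since an hour with 100 nM enzyme is a substantial exposure. Subtraction then misleads. For illustration, if both lose 80% but their controls lose 10% and 30%, you would report 70% for untreated cells and 50% for treated cells.

I therefore expect treated cells to lyse faster even if teichoic acids barely affect the enzyme, which would look like protection wherever the assay is still in range. If both reach the floor, the corrected difference will vanish or reverse. Read every few minutes, compare early rates at several enzyme concentrations, and use the lowest tunicamycin dose that depletes teichoic acids, roughly 0.1 to 1 µg/mL. To isolate their direct contribution, split one batch of purified, autolysin-inactivated walls, chemically strip teichoic acids from half, and compare digestion by the release of new amino groups.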